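**Dumping CD14 discards genuine CD8 T cells from human tissue**

A marker used to exclude one lineage in blood can sit on the cells you want in tissue. In fresh enzymatic digests of human liver, some genuine single CD8 T cells carry the monocyte marker CD14, typically just under a tenth and approaching half in some donors. These cells make more IL-10 and IL-2 without stimulation than other liver CD8 T cells, and mount strong IFN-γ and TNF responses on stimulation.

Results differ between labs, so check your own samples. These cells can be scarce in frozen, mechanically dissociated liver preparations, including those from young children. Whether age, processing or something else explains this isn't established.

Flow cytometry panels often put CD14 in a dump channel, which discards every positive event regardless of lineage. In liver, this lowers the CD8 count and selectively removes strong cytokine producers. Because the loss varies by donor, it need not cancel out between samples. You also cannot reliably correct it afterwards, since CD14 is indistinguishable from other markers sharing its channel.

It is tempting to dismiss these events as T cell–monocyte doublets, but after strict gating they have normal T-cell size and are single cells on imaging. In culture, CD8 T cells acquire CD14 protein through contact with myeloid cells, so absent CD14 RNA does not imply an artefact. The same transfer likely occurs in liver, where co-staining cells appear in undigested sections, although pickup of myeloid fragments during digestion could inflate the fraction.

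The cells also occur in skin, spleen, lymph nodes and cirrhotic ascites, and are more frequent in hepatocellular carcinoma than in surrounding liver. Stronger cytokine production isn't established at those sites. In melanoma, CD8 T cells also acquire CD14, but within a subset that makes fewer cytokines.

**What to do**

- Give CD14 its own channel. A workable approach is to block Fc receptors, gate live, single, lymphocyte-sized CD45+CD3+CD8+ cells lacking CD4, CD19 and CD56, and then display CD14.
- Avoid substituting HLA-DR, CD36, TLR2 or TLR4 in the dump, because the same T cells are enriched for them.
- Check a few of your usual tissue preparations, setting the CD14 boundary with a fluorescence-minus-one control. In the same files, compare CD8 frequency and the cytokine-positive percentage with and without excluding CD14-positive events.

A CD14 dump is usually fine in blood, where these cells are rare, and may cost little in some liver cohorts, but its safety in unexamined tissues isn't established. For human tissue, especially liver, keep CD14 out of the dump by default and count CD14-positive single CD8 T cells in your total.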